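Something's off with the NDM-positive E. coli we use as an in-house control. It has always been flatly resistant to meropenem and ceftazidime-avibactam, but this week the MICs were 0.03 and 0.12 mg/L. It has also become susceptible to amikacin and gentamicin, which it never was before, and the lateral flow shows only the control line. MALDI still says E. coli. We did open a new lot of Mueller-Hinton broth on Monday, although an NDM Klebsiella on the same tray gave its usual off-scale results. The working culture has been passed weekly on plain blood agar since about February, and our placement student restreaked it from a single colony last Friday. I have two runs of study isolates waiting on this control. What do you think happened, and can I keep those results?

Your control has most likely lost its NDM plasmid, and the study results are probably recoverable. Months of passage without selection allow plasmid-free cells to accumulate, and Friday's single colony could easily have been one. NDM plasmids often carry aminoglycoside resistance too, which explains everything disappearing together.

The other real possibility is a swap with a susceptible E. coli such as ATCC 25922, which fits those MICs and would look the same on MALDI. The broth is very unlikely to be responsible, given the Klebsiella result and the aminoglycoside change.

Here is what I'd do:

- Revive the frozen stock today, then confirm it by lateral flow and MICs in the new broth. If there is no good stock, obtain a reference NDM strain.
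- Test a sweep from the plate before Friday's restreak, if you have it, and plate it heavily with a meropenem disk. A susceptible zone containing NDM-positive colonies supports plasmid loss and may rescue the strain.
- Run NDM PCR on the susceptible culture if you need to document the loss. Only typing against the original will firmly exclude a swap, but the fix is the same.

Hold the two runs while you check their other controls. If your standard QC strain was in range on the new lot, growth and sterility wells were fine, and the NDM Klebsiella behaved in each run, I'd keep them with a documented deviation. The Klebsiella alone isn't enough, because an off-scale result can't show that the drug concentrations were right. Repeat any run that lacked on-scale QC, or both if your protocol requires this particular control to pass. Otherwise, retesting five to ten isolates beside the revived control, including some near the breakpoints, is a reasonable extra check.

From now on, replace the working culture from frozen stock at least monthly and subculture from several colonies. Do reassure the student, as the long passage routine was the underlying weakness.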